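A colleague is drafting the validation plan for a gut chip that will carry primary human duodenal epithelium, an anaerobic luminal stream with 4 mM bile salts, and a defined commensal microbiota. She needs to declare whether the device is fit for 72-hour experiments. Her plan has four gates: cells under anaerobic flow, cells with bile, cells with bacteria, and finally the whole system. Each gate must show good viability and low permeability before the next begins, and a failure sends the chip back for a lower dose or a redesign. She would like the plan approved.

The second and third gates could reject a chip that works. In static duodenal co-cultures with an oxygen-poor apical surface, 4 mM bile without bacteria kills most of the epithelium in a day, and commensals without bile breach it. With both, the cells survive and the barrier is preserved. Such a culture would fail two of her gates and never reach the one it passes. Flow, a different microbiota and three days of exposure could all change the outcome, so the validation has to ask the question directly on the chip.

She should turn the four gates into four parallel arms: neither ingredient, 4 mM bile, microbiota, and bile with microbiota. Each arm needs three chips per time point, from the same cell batch and in the same run. All should operate at the intended flow rate and oxygen conditions. A bile check in air would be falsely reassuring, since this dose does no harm there. In the combined arm, bile and bacteria should enter together, with no preliminary period on either one.

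At 24 and 72 hours she should measure Lucifer Yellow transfer between the channels and perform live/dead staining. Bright-field inspection is insufficient, because dead epithelium can keep the appearance of an unbroken layer.

The most important revision is to the pass criterion. The complete system must match the arm with neither ingredient in viability and permeability at both times. The bile-only and microbiota-only arms belong in the report, but damage there should trigger neither dilution nor redesign.

If the complete system misses that standard, her first move should be a series of 0, 2, 4 and 8 mM bile in colonized chips, specifying the passing concentration closest to 4 mM. Jumping to a fed-state 12 mM is a poor fallback, as submerged static cultures lose their barrier at that level despite the bacteria.

The plan should be approved with these changes, and the chip signed off at 4 mM if the combined arm passes.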